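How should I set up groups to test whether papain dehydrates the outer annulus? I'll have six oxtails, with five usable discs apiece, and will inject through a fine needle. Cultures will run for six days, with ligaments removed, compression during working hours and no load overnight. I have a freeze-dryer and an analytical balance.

Best answer: "Dehydrates" implies a starting level, and your procedure could move whichever group you use to represent it. A displaced baseline produces differences that look just like responses. Tendon researchers run into this when glycation shortens collagen's initial repeat spacing, making fibrils look stretchier although they finish at the same spacing as controls.

Your natural baseline would be vehicle-injected discs, but their outer annulus can soak up medium and end wetter than fresh tissue. Papain discs can then look dry while sitting at about their native water content. Experience differs among labs, so test it in your setup.

Randomize each tail's discs to three groups: day 0, vehicle and papain. Sample day 0 at dissection, keep washing identical, and harvest the others at one point in the loading cycle. Weigh roughly 50 mg of outer annulus immediately and again at constant dry mass. Then compare both cultured groups with day 0. A rise in vehicle discs is culture swelling, and you have evidence of dehydration only if papain discs drop below the fresh value.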